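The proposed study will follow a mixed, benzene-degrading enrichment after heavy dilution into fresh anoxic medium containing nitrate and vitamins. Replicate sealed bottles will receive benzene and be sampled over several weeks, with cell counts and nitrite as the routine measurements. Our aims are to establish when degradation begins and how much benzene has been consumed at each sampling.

Consumption will be calculated as initial minus remaining benzene, both measured by gas chromatography. Neither growth nor nitrite will be converted into benzene degraded. In one enrichment grown this way, cells multiply and nitrite reaches about 0.5 mM before consumption starts. Dividing by the usual 10 to 15 would imply a loss of 33 to 50 µM when there is none. Nitrite then rises more slowly during degradation, so subtracting the early portion and converting the rest gives a severalfold underestimate.

Because that pattern is not established for other cultures, we will locate any transition directly. Three benzene-free bottles will receive the same inoculum and medium, and a nitrite rise shared with the fed bottles will count as background. Nitrate, nitrite and benzene will be measured in the same replicates and plotted against each other. We will check whether benzene loss begins where nitrite stops rising one-for-one with nitrate loss.

Bottles will be grouped by degradation stage, since onset can differ by weeks. Until benzene falls, results will be reported as nitrate-reducing activity only.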